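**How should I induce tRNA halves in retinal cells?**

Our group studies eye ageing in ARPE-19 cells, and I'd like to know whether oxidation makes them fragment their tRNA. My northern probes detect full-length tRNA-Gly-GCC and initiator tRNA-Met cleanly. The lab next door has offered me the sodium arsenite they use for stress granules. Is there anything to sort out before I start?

**Best answer**

Most people would take the arsenite, but the resulting halves need not reflect oxidation. In U2OS cells, they still form when the antioxidant N-acetylcysteine (NAC) is present, whereas NAC wipes out the response to menadione.

Start from the U2OS condition of **100 µM menadione for 2 hours**. Set up four dishes with vehicle, menadione, 5 mM NAC, and both compounds. Back up any rescue with a non-thiol antioxidant, as NAC can react with menadione directly.

Menadione works well because it does two jobs. It gets RNases off their inhibitor RNH1, and it oxidatively shuts down RTCB, a ligase that probably mends the cuts. Arsenite manages only the first job, and peroxide only the second.

Not every lab sees the same pattern, and your line may differ, so test a range of doses and times. Follow your two 5′ halves and add a probe for precursor tRNA-Tyr fragments, which mark RTCB inhibition. If you see only precursor fragments, the RNases are probably still restrained. If you see only modest halves, RTCB is probably still working.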